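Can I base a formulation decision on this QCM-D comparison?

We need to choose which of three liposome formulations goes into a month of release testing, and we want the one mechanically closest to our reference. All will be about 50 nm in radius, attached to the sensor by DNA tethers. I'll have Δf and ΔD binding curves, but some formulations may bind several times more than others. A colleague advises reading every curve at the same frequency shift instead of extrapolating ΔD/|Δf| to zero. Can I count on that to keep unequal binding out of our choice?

Yes. Under matched conditions, reading at equal |Δf| cancels the drift with loading that these samples share.

For DNA-tethered liposomes of your size, ΔD grows approximately as |Δf|^0.85, which makes ΔD/|Δf| about 40% higher whenever |Δf| is ten times smaller. A straight line through that curved relationship has an intercept that depends on the stretch you fit. A poorly binding formulation supplies only the low-signal stretch and gets a higher intercept, so you could reject it as too soft even if it matched your reference perfectly.

Here is how to run the comparison.

1. Measure the size of all three candidates and the reference. Equal |Δf| does not remove size effects, and dissipation at a given shift roughly doubles between radii of 25 and 100 nm. Remake any preparation whose size is clearly off.
2. Use one buffer and one DNA tether throughout. Analyze the same overtone, and be consistent about whether Δf is divided by the overtone number.
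3. Set Δf and ΔD to zero immediately before the liposomes bind. Any offset left from building the tether layer distorts the ratio at small shifts.
4. Pick a |Δf| that all four samples reach and that lies well above noise. If the weakest were to stop at 18 Hz, 15 Hz would do on a quiet baseline.
5. Read ΔD where each curve crosses that value, however long it takes to get there. You can divide by the chosen |Δf| to report a ratio, and the ranking will be identical.

With size and loading accounted for, you can reasonably use the remaining differences to judge relative softness. Send the formulation whose ΔD lies closest to the reference at that common shift into release testing.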